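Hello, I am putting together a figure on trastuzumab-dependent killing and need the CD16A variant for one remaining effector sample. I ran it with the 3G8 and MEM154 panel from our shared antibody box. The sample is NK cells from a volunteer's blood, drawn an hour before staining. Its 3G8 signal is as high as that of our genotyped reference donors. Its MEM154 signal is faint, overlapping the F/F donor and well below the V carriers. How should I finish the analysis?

Read the panel in the standard way. Faint MEM154 is ambiguous on transfectants such as NK-92, where even V can stain poorly, probably because receptor is scarce. Your sample consists of fresh blood NK cells with as much 3G8 signal as the reference donors, so those donors are appropriate controls. Divide each antibody's geometric mean fluorescence by its isotype value, plot MEM154 against 3G8, and show the volunteer beside the references. Given the overlap you describe, report the sample as 158F/F by flow phenotyping and complete your figure.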